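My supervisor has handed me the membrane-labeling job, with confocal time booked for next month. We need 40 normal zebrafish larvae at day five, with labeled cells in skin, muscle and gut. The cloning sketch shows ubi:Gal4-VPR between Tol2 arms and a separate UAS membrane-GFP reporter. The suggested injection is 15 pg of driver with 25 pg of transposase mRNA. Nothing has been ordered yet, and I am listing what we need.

I should order QF-VPR and a QUAS reporter in place of the sketched pair. At this dose, integrated ubiquitous Gal4-VPR would leave me practically no larvae to image, while most should tolerate QF-VPR. The activation domain is the same, so the trouble appears to lie in Gal4's DNA-binding domain. Extra injections would probably buy only a few dim survivors.

The exact tolerances come from just one group, so I will reserve a week for a pilot. It needs three clutches and around 100 embryos at each of 1, 3, 7.5 and 15 pg, always with transposase. I will add a transposase-only group and a frameshifted driver with transposase to separate protein toxicity from injection damage. Deaths and deformities get logged until day five, since early brightness does not predict survival.

For the imaging run, I will inject 40 divided by the healthy, GFP-positive fraction, with a margin, after checking that membranes are clear in all three tissues. If we later want a line, I will put QF-VPR under heat-shock control.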